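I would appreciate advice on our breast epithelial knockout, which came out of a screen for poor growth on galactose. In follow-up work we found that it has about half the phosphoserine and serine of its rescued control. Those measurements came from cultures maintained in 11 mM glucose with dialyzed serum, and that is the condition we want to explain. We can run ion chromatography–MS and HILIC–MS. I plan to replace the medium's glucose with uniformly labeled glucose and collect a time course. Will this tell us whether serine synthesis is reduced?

Yes, your plan fits. Labeling the growth nutrients becomes a problem when a defect must be studied in galactose, because galactose enters glycolysis slowly and glutamine barely labels 3-phosphoglycerate (3-PG). One then spikes labeled glucose into the existing medium for just 10–30 minutes, to read the block before it fades. Your serine defect is present in glucose. The growth sugar will label the precursor well, and longer exposure has no galactose-dependent state to erase.

1. Seed the knockout and rescue to reach similar cell numbers at harvest. Allow at least three wells per line for each time, plus unlabeled wells.
2. Prepare your usual medium with 11 mM [U-¹³C₆]glucose in place of ordinary glucose. Keep the dialyzed serum, serine and glycine unchanged, since these affect both synthesis and label dilution.
3. Refresh all wells with unlabeled medium a couple of hours beforehand, so that the switch changes little besides the isotope. Then rinse quickly and add warm tracer medium.
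4. Collect at about 15 minutes and at 1, 4 and 8 hours. Early samples catch phosphoserine labeling, while later ones let serine label accumulate. Rinse rapidly with cold saline and extract in cold 80% methanol.
5. Measure 3-PG and phosphoserine by ion chromatography–MS, and serine by HILIC–MS.
6. Correct for natural abundance, then calculate each labeled fraction as M+3 divided by the sum of M+0 through M+3.
7. Confirm that 3-PG labeling is high and similar between lines. If it differs, divide the product fractions by the 3-PG fraction as an approximate correction.
8. Read the curves together with pool sizes per cell. Your knockout's smaller pools could reach the same labeled fraction with less synthesis, so compare labeled amounts too.

Slower accumulation of labeled phosphoserine and serine from equally labeled 3-PG would support reduced synthesis. Check the medium for labeled serine as well, because increased export could also lower the intracellular amount.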